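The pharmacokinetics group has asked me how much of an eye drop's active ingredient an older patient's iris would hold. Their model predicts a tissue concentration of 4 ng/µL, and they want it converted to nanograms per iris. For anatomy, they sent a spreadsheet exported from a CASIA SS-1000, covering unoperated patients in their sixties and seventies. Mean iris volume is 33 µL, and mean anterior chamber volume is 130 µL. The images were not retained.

Multiplying directly gives 132 ng, but that inherits a volume that is probably too small. Automatic outlines tend to miss the pigment-shadowed root and the pupil margin, even in sharp images. Since I cannot retrace, I will confirm that the software is comparable and add 3-3.5 µL, reporting an estimated 145 ng. That offset is thinly established and eyes differ, so I will also run additions of 0-8 µL, giving 132-164 ng. Hand-correcting some fresh scans would test it. The chamber needs only a 1% reduction, which hardly affects their model.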